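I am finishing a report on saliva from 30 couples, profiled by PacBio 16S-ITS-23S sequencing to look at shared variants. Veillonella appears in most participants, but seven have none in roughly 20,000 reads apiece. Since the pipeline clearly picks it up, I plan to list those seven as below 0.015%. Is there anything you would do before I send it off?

Remove that percentage. This technique can miss a genus at 10% abundance while finding it in other people, so neither your depth nor your positives support a ceiling.

Run short-read 16S with different primers on those seven extracts, including known positives and extraction blanks. Veillonella clearly above the blanks means a false negative. Otherwise, quote that assay's validated detection limit as a share of 16S copies. Until then, write "not detected, which does not establish low abundance". Findings vary between labs, and this retest will check yours.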